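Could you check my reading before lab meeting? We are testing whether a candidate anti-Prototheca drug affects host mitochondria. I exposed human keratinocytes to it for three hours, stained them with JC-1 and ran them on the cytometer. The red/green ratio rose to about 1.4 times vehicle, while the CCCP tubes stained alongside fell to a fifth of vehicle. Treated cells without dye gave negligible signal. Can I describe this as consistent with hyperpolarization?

Yes, you can. That wording becomes unsafe when the depolarizing control fails to lower the ratio. This can happen in *Prototheca wickerhamii* itself, where CCCP may raise it, leaving the direction of any potential change unknown. You stained keratinocytes, however, and CCCP lowered their ratio sharply, which supports the usual reading.

Go ahead and divide each background-corrected treated ratio by its matched vehicle ratio. Plot the replicates beside the CCCP values, and report a roughly 1.4-fold increase, consistent with mitochondrial hyperpolarization.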